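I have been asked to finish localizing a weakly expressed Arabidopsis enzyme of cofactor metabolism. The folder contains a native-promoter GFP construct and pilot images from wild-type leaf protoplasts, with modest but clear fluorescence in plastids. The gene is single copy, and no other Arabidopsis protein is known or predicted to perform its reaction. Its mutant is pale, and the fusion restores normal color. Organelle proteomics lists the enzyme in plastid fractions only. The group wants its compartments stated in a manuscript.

Low expression makes me pause before accepting a single location. A scarce protein can go undetected in one compartment when a more abundant, redundant paralog is present, and extra laser power may not reveal it. I would suspect that if a paralog occupied an additional organelle, particularly if only the double mutant were sick. I would then compare the native-promoter fusion in wild type and the paralog's knockout, with a strong promoter as a second test.

This gene, however, is single copy, and nothing plausibly shares its job. There is no paralog to affect detection and none to knock out. The pale single mutant fits that picture, and proteomics suggests no other destination. Ordinary imaging in wild type is the right experiment, so I will finish it properly.

1. I will transfect several independent preparations of wild-type leaf protoplasts with the existing construct.
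2. I will carry mock-transfected cells alongside them to set the background threshold, paying attention to chlorophyll fluorescence leaking into the GFP channel.
3. I will include a known plastid-targeted fusion to confirm that transfection and detection work.
4. About 24 hours later, I will image the samples and mock controls at matching settings, using chlorophyll to identify plastids and inspecting the rest of each cell too.
5. I will assess overlap in single optical sections, because a projection can merge objects at different depths.
6. I will record the fraction of cells with plastid signal in each preparation.

If the pilot pattern holds, I will write that the native-promoter fusion was detected in plastids of wild-type leaf protoplasts. The rescue shows that the tagged enzyme functions, and the proteomics provides independent support for its location. That statement is as much as the manuscript needs, and I can book the microscope without ordering more seed.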